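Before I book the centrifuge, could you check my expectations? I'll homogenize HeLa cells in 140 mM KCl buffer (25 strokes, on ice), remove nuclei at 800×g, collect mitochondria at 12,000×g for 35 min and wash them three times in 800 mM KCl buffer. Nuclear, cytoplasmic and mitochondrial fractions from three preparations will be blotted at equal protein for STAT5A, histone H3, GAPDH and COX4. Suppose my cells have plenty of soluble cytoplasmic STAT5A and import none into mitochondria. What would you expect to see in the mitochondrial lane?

Differential centrifugation sorts by size and density, so 12,000×g brings down mitochondria and some other membranes, while a soluble protein like STAT5A stays in the supernatant, even over 35 minutes. To reach your final pellet, it would have to travel in trapped liquid or cling to something that sediments.

Trapped liquid is dealt with quickly. If each wash leaves roughly 5% of the previous liquid, three washes cut the carryover about 8,000-fold. Could STAT5A stick to the outer membrane and look imported? Some might during homogenization, but that sort of loose binding is largely electrostatic, and three rounds of 800 mM KCl are well suited to stripping it. To survive, it would need a tight, salt-resistant attachment or to be aggregated, and there's no reason to expect much of either from soluble STAT5A kept on ice. Equal protein loading does overrepresent mitochondria relative to cytoplasm on a per-cell basis, but only by something like tenfold, which won't make up for those washes.

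So I'd expect the mitochondrial lane to show no STAT5A, or at most a faint trace on a long exposure, in all three preparations. COX4 should be strong and enriched there, with GAPDH and histone H3 absent or nearly so. The cytoplasmic lane should have strong STAT5A and GAPDH, confirming that the antibody works, and H3 should be concentrated in the nuclear lane. Go ahead and book the centrifuge.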